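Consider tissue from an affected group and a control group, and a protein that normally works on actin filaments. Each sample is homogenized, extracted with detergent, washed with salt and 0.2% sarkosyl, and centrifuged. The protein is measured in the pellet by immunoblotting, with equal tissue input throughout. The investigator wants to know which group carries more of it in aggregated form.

Let F be the functional, filament-bound amount and A the aggregated amount. If washing retains fractions f and a of these pools, the signal is proportional to P = fF + aA. With similar retention in both groups, their difference is ΔP = fΔF + aΔA.

Mild washes leave actin behind, so f is probably substantial. When fF greatly exceeds aA, halving F roughly halves the band, even if A grows. Total protein need not change, because material can move between pools.

For ΔP to follow ΔA reliably, f must approach zero while a stays well above zero. Each requirement needs its own control. Undetectable actin supports the first, and retention of a known aggregate supports the second.

Therefore, tune sequential washes in Triton, dense sucrose, high salt with DNase, and 0.5% sarkosyl on pilot tissue until both controls pass. Compare groups using that pellet, scoring faint bands blind as present or absent. Since a is below one, some aggregates will be missed.

This model has little direct testing. Check it by also blotting homogenates and mild pellets, looking for steady totals and weaker mild bands in aggregate-positive samples.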